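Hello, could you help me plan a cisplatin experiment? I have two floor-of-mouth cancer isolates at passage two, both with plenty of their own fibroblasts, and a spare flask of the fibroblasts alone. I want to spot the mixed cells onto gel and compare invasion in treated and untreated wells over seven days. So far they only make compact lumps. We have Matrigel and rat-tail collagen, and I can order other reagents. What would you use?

Leave the collagen out and use Matrigel alone at 4 mg/mL. Your fibroblasts would contract a collagen blend, potentially wrecking it around day five, and the shrinking spots could pass for a cisplatin response. I know of no reliably safe dose.

Get your invasion from the feed. Take that spare flask to 80–90% confluence in DMEM/F12 with 10% fetal bovine serum. Spin down the spent medium, pass it through a 0.22 µm filter and freeze one pooled batch at −80°C. Use it half and half with complete Endothelial Cell Growth Medium 2.

Give 30 µL of gel two hours to set in each well of a 96-well plate, then spot 5,000 cells in 5 µL on top. I would refeed every two or three days, although that interval is a guess.

Compare area and perimeter²/(4π × area) between treatments, and check that both cell types survive with E-cadherin and vimentin staining. The recipe has had little validation, so first carry both isolates through an untreated week, watching for retracting gel or fibroblasts on the plastic.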